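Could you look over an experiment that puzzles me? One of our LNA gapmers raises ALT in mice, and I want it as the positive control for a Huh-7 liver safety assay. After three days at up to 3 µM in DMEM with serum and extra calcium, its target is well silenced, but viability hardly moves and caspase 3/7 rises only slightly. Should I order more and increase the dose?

Change the sugar first. Your knockdown shows that delivery works, but glucose lets Huh-7 cells survive mitochondrial injury through glycolysis. Galactose forces them to respire, which should make death and caspase activation much clearer. Repeat your titration for two to five days in glucose-free DMEM supplemented with 10 mM galactose, 10% FBS and 9 mM CaCl₂, beside matched glucose wells. Normalize each arm to its own oligo-free cells. Few gapmers have been examined this way, so confirm that untreated cells and cells given a mouse-tolerated oligo stay healthy.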